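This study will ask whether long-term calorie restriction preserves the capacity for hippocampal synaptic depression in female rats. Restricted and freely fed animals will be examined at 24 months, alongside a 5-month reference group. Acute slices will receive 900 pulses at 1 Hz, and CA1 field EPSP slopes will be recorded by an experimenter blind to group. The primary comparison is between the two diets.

The primary analysis will use only trains delivered after all three groups have reached a plateau. LTD emerges over hours following slicing, more slowly in old tissue. At an early matched time, a diet that merely hastened this emergence would appear to preserve capacity.

The provisional window is 5–7 hours after dissection. Because it derives from male rats in one laboratory, a pilot will plot LTD against elapsed time for each group, from three hours to beyond seven. The window will move later if any curve is still rising, and will then be fixed. Sensitivity to 80 µM D-APV will be verified within it.

Slices will be held at 28–30°C and recorded at 25–28°C, with calcium/magnesium above 1.5 and train times balanced across groups. The outcome is 100 × (1 − mean slope 30–40 minutes after induction / mean baseline slope). Mixed models will nest slices within animals.

A secondary analysis will report 3–5 hours separately and test the group-by-time interaction. A benefit confined to that period will not be described as greater capacity.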